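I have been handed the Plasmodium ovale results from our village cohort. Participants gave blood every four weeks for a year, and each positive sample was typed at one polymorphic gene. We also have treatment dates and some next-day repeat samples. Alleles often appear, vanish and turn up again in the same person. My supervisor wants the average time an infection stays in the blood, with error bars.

I should present whatever I fit as a probable lower bound, unless I can show that this design recovers long infections. Error bars suggest I could be wrong either way, but ovale relapses, and a relapse can carry the original allele. A model can therefore explain one long, patchily detected infection as several brief ones. For vivax, this pulls down both duration and time to relapse. I am extrapolating to ovale, so I need my own check.

First I will fit acquisition, detection, Weibull duration, relapse and liver clearance by MCMC, sampling the hidden start and end times and allowing for treatment. The next-day pairs will supply my detection prior.

Then comes the part that matters most. I will simulate our visits with true means reaching several times my estimate, varying shape, detectability and relapse rate, and refit with the same priors. Every true mean that returns something like my answer stays on the table, even if it lies above my credible interval. My supervisor needs to hear that these infections may last much longer than the fitted figure.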